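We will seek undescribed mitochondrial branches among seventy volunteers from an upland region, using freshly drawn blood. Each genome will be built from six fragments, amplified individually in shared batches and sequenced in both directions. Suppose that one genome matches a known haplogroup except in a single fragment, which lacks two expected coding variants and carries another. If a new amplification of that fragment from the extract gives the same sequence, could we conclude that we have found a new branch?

Chemical damage can mimic novel variants in old specimens, but it is no serious concern with fresh blood.

The weakness is that the claim concerns a combination, and only one member of the combination would be verified. Where observations are made separately and joined by their labels, two ordinary things from different sources can look like one extraordinary thing. Confirming the surprising half doesn't show that the unsurprising half belongs with it.

Your proposed branch consists of one fragment's variants on the background of five others. Since mtDNA does not recombine, anomalies that respect fragment boundaries suggest an exchange. The repeat would exclude the commoner explanation, a stray odd fragment. It would leave open that the background is another volunteer's, in which case you would name a branch that doesn't exist and misassign this volunteer as well.

You could conclude only that the fragment comes from that extract. It might be the only one of the six that does, so its reproducibility cannot validate the genome. Please add a search for a second lineage that explains the anomalies, including among your other volunteers. Then, from the original DNA, sequence the whole odd fragment with its overlaps and at least one fresh majority fragment at sites separating the lineages. If the majority changes, resequence the entire genome. Treat the variants as new only if both sides reproduce and fit a single lineage.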